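A DNA barcode marking male-sterile rodent malaria parasites should make up half the reads in a pooled screen. When sterility comes from deleting map2, that share holds in blood but falls in mosquitoes, possibly because the deletion also hampers later development.

In starved Zymomonas bacteria, deleting the catalytic part of ATP synthase abolishes the ATP rise that follows an acid pulse. Yet the mutant also makes ATP poorly from glucose, which needs no synthase, and nobody knows why. The shared pattern is a mutant with more wrong than its label admits.

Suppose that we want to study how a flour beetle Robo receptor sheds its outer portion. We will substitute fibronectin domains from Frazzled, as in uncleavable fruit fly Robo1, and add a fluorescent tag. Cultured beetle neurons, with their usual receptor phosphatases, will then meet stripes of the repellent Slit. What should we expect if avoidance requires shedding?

This construct, too, removes a large part and is named for a single consequence. Anything else relying on that part goes with it. Shedding corresponds to male fertility or synthase activity, while the receptor's partnerships are the unexamined remainder. We would expect weak avoidance if shedding matters, but could get it even if shedding is irrelevant.

Fly Robo3 gives grounds for suspicion. In cultured cells, the swap eliminates its detectable binding to RPTP69d, a phosphatase that raises its surface level. It also leaves cleavage unchanged, which neither analogy would predict. The beetle construct therefore needs checks of both the intended loss and unintended ones.

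Tag the native receptor at both ends, and map the cut from fragments in cells and medium. Make small changes there, preserving the fibronectin domains where possible. Take to the stripe assay only variants that are cleaved less, still bind Slit and any phosphatase partner, and keep normal regulation of their surface level.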